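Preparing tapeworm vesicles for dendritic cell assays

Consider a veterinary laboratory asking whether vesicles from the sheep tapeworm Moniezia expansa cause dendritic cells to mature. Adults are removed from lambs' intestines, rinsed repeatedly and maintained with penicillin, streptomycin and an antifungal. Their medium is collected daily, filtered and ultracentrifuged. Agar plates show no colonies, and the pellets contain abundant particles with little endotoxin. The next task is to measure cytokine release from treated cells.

Any response could partly reflect mycoplasma carried from the gut. These bacteria can withstand the usual drugs, cross filters and sediment with vesicles, while routine agar and endotoxin assays miss them. Supplement all washes with 10 µg/mL ciprofloxacin and every change of medium with 5 µg/mL. Screen each daily collection by mycoplasma PCR as well as plating, and exclude any that fails either. These doses rest on limited experience with Ascaris, so first culture tapeworms with and without ciprofloxacin, checking mycoplasma status, movement and vesicle activity.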